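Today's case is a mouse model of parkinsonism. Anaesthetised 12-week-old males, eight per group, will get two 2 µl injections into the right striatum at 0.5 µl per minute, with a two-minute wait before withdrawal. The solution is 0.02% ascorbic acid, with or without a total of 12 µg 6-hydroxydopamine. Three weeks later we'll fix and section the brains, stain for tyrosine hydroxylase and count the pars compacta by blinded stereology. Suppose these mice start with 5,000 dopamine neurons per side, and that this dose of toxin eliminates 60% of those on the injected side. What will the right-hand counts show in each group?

On the face of it, we expect the vehicle group to keep its 5,000 neurons on the right, and the toxin group to keep 40% of them, or 2,000.

We might wonder whether the injection itself kills some, since the needle and 4 µl of fluid disturb tissue full of dopamine axons. To change our counts appreciably, that injury would have to kill hundreds of cells whose bodies lie millimetres away in the midbrain. But each neuron branches widely through the striatum, so a narrow needle track removes only a small share of its terminals, which it can readily survive. The slow infusion limits pressure damage, and such dilute ascorbate is well tolerated. Any mechanical loss should be smaller than the usual variation between mice, and both groups undergo the same procedure, so it could not create the difference between them.

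Our first calculation holds. We should count about 5,000 tyrosine hydroxylase-positive neurons on the right after vehicle and about 2,000 after 6-hydroxydopamine, a 60% loss attributable to the toxin.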